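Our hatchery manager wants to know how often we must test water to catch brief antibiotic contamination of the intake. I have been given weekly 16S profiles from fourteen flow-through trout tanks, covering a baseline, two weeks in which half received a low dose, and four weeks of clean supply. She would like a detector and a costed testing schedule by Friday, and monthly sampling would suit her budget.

I should base the schedule on the dates when treated water measurably differs from same-day controls, and train the detector on those positives alone. Counting all six weeks after dosing began would make monthly testing look safe. But a low dose can need two weeks to show in water, and the shift can vanish within a week of washout, even with skin communities still altered.

For each week, I will calculate Bray–Curtis distances at equal depth in the training tanks and run PERMANOVA, permuting tanks. A week counts as disturbed only if treated-to-control distances exceed control-to-control and baseline distances. Control-like weeks become "no detectable disturbance", and doubtful ones are omitted. Held-out tanks will show whether scores follow that window.

If the window lasts W days and we sample every T days, the chance of landing inside it is about W/T, capped at one. A one-week window would mean monthly testing misses roughly three events in four.

Weekly profiles only bracket W, and general timing evidence is sparse, so I will quote a range.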